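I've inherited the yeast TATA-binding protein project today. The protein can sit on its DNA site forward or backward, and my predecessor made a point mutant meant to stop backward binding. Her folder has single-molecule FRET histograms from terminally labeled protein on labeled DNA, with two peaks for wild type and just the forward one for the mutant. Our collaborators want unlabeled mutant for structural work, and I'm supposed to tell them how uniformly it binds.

All my evidence concerns mutation plus dye. Even a terminal dye could penalize backward binding alone, leaving wild type two peaks while tipping a weak mutant below detection. Without it, backward binding might be almost as common as ever, and more FRET events won't tell me.

I need the mutant complex itself, labeled and unlabeled, in one independent assay. I'll try NMR, provided it distinguishes the orientations. For each backward fraction I'll calculate f/(1−f), then divide labeled by unlabeled to get the dye bias. Our collaborators get the unlabeled fraction. Until then, it's unresolved.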